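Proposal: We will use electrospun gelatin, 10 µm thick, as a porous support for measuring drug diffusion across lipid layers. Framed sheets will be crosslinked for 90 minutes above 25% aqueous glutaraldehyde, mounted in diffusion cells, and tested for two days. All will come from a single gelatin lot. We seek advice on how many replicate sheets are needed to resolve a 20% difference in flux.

Review: Variation between gelatin lots would be the standard concern, but you are using only one.

Before counting replicates, consider that preparation exposes an easily softened mesh to damp air. Such a mesh can partly close before it hardens, and an error shared by every specimen doesn't average out. Here, humid vapor may fuse the gelatin despite the frames. The support could then limit flux and mask differences between lipid layers, however many sheets you ran.

Please revise the fabrication first. Spin about 175 µm of polyvinylpyrrolidone (PVP) fibers, spin the gelatin over them, and crosslink the stack whole. The PVP collapses to a film, probably absorbing the moisture as it does, and the gelatin keeps its fibrous form and diameter without being flooded. Clamp each stack before wetting, dissolve the PVP, quench and wash, and only then add lipid.

The size of the benefit is unknown, so pilot backed and gelatin-only sheets over several runs, with chamber volume and mat area constant. Confirm open fibers by electron microscopy, and calculate your replicate number from the flux variance of sheets that pass.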